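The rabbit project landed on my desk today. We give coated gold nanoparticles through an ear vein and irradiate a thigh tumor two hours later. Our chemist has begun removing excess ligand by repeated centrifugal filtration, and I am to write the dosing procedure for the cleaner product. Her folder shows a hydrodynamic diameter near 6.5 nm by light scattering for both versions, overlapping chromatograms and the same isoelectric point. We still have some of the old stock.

My first impulse is to copy over the two hours. But what left with the filtrate? If it included the smallest particles, the remainder may pass through the kidneys much more slowly, because we are sitting at the filtration threshold. Scattering scales with diameter to the sixth power and would barely register their loss. Charge and retention can't vouch for clearance either. I could end up irradiating a leg whose vessels are full of gold.

First I want old and new stock run together by Taylor dispersion, detecting gold by ICP-MS, to look for a shift of a nanometer or two. I'll fit summed Gaussians so fragments don't distort the particle peak. From its mean elution time t and temporal variance σ², and the capillary radius r, I get D = r²t/(24σ²). The diameter follows as kT/(3πηD), using thermal energy kT and buffer viscosity η.

Next comes the part I can't skip, even with identical sizes. Each version goes into tumor-bearing rabbits at the full treatment dose. I'll sample at 1, 2, 4 and 24 hours and a week, with no fewer than three animals per version per time. I need gold levels in blood, tumor, kidney, liver, spleen and the normal thigh tissues the beam crosses.

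Plotting those together, I'll look for where blood and normal thigh have fallen away while the tumor stays high. The tumor's peak may come well before that. If blood is high at 4 hours and clear at 24, I'll sample in between.

Should the liver take up more gold, I'll order enzymes and histology. With only one metal, I have no ratio to check for stability. If the versions need different delays, any efficacy comparison will also need groups sharing a delay.

The support for all this is slim and comes from mice, with size only a suspected cause. Our rabbit curves will have to supply the number.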